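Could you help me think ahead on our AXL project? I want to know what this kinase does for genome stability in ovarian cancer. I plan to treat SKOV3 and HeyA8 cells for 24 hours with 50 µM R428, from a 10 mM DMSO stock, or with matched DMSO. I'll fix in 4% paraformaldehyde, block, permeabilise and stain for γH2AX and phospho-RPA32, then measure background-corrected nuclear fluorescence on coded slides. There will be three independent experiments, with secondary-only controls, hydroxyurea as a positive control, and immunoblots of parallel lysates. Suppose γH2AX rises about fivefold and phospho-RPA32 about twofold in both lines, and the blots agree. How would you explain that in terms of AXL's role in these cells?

I wouldn't attribute that result to AXL. R428 inhibits AXL in cells at roughly 1 µM or below. At 50 µM it is likely to hit other kinases, disrupt lysosomes and kill many cells within 24 hours. Apoptotic DNA fragmentation alone can raise γH2AX sharply, and phospho-RPA32 can rise too. Both lines would share that toxicity, and your blots and controls would confirm the signal without identifying its cause.

Titrate from about 0.1 to 3 µM, measuring phospho-AXL, viability and cleaved caspase-3, including at earlier times. A role in genome stability becomes credible if damage tracks AXL inhibition, precedes death and is reproduced by AXL depletion. Damage in drug-treated AXL-knockout cells would reveal off-target action.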